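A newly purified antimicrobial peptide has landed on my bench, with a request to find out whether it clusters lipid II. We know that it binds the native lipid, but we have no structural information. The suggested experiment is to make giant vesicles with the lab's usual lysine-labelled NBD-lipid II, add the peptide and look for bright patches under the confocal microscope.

First I need lipid II with NBD at the far end of its undecaprenyl tail, made by clicking NBD-alkyne onto omega-azido lipid II. Nothing tells me that this peptide ignores the pentapeptide in membranes. If it engages that stem, a dye on the lysine could hide clustering completely. The evidence for this rests on one ligand, so I will image both probes at about 0.4 mol%, alongside untreated vesicles. Then I will check assembly without dye, using atomic force microscopy on supported bilayers with and without 1 mol% native lipid II.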